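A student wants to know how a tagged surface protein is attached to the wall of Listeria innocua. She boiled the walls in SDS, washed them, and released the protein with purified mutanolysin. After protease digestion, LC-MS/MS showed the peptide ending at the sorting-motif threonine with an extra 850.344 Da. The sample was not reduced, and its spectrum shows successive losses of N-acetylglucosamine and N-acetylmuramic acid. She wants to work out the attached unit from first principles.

The calculation follows from how the anchor is built and then released.

1. Begin with synthesis. The cell builds each stem on N-acetylmuramic acid, adding L-Ala first, D-Glu second and meso-diaminopimelate (mDAP) third, followed by D-alanines that may later be removed. Sortase joins the protein's threonine to mDAP.

2. Consider release. Mutanolysin cuts the glycan, so its expected products keep their sugars and the start of the stem. Such predictions can fail when an enzyme's activity is only presumed, or when intact cells contribute their own hydrolases. Anchors released from intact C. difficile by CD27L, for example, can lack L-Ala. A tetrapeptide trimmed in this way has exactly the formula of an ordinary tripeptide.

3. Decide whether that could apply. This anchor still carries its sugars, which are connected to the stem through L-Ala. A cut after L-Ala would have removed them. Position 1 is therefore present, and the usual calculation holds.

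4. Subtract the sugars. The unreduced disaccharide contributes 203.079 + 275.101 = 478.180 Da, leaving 850.344 − 478.180 = 372.164 Da.

5. Solve for composition. Each Ala adds 71.0371 Da, each Glu 129.0426 Da and each mDAP 172.0848 Da. The remainder fits one of each.

6. Derive the order. The only alanine must connect the sugar to Glu, so none is left for position 4. The stem is the ordinary tripeptide.

7. Check the attachment. Look for threonine-containing y ions carrying only mDAP, a shift of 172.085 Da. Require several concordant ions that the protein's own residues cannot explain.

She can report a disaccharide tripeptide anchor with L-Ala in first position. The D and L assignments come from known wall chemistry, because these masses do not distinguish stereoisomers.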